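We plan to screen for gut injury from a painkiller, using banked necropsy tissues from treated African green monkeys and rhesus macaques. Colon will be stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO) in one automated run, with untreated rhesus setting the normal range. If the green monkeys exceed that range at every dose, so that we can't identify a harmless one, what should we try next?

Best answer: Most people would blame staining batches, but your single run takes care of that. I'd look at the borrowing of one population's normal range for another. A measure that collects something besides its target will flag any group well supplied with that extra. In mouse eyeblink training, stray twitches get counted as learned blinks, so poor learners, whose records hold proportionally more twitches, seem to have faulty timing.

Your extra is whatever the colon normally harbours. Though the data are sparse, healthy green monkeys have more LPS and MPO there than healthy rhesus, as much as some with chronic SIV, while their epithelium is whole and their peripheral nodes nearly free of LPS. You could be blaming the drug for normal tissue.

Get untreated green monkey blocks, stain them alongside treated ones, and judge each dose against that baseline and its spread between animals. Then measure the percentage of epithelial length damaged using claudin-3, and look for LPS and E. coli in axillary nodes. High but unchanged staining with a continuous lining and clean nodes indicates containment.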